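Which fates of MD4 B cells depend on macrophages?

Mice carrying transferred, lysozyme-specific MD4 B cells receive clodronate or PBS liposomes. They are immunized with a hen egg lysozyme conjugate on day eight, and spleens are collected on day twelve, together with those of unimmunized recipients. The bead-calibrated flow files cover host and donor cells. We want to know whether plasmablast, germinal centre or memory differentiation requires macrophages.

Reading lower counts as failed priming would assign any general B cell loss to every subset. Clodronate can cause profound loss that persists on day twelve.

Let B be total splenic B cells, including CD19-low plasmablasts, and let f be the fraction belonging to one donor subset. Its count is N = B × f. Using primes for treated mice gives:

N′/N = (B′/B) × (f′/f).

If donors track the pool, only the last factor reflects a specific defect. Should B fall to one fifth, an unaffected subset also falls to one fifth, and a halved response appears reduced tenfold.

Dividing by B removes the shared factor. Therefore, calculate 100 × N/B for each spleen, compare its logarithm with experiment as a block, and report B separately. Use host B cells if donors contribute substantially. A selective defect should also lower the subset's share of donor cells.

Pool loss varies between laboratories, and proportional donor loss is unproven, so check B and the unimmunized recipients. Equal donor frequencies there support this derivation, while equal donor counts favour N. Otherwise, divide N by its treatment's mean unimmunized donor count.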